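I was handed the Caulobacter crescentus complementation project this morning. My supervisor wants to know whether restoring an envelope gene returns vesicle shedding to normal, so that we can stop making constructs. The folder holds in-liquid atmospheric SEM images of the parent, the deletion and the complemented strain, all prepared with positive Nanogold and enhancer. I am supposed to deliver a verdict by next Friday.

Rescue would appear as a low count, so I need to know that I could have seen a high one. With gold alone, I don't. It draws cells well but leaves free vesicles hard to see, and all three strains might look normal whatever the construct does.

I'll regrow them and counterstain the membranes after fixation, gold and enhancement. In the hood, I'll rinse with cacodylate containing calcium, then give 20 minutes of buffered 2% osmium tetroxide with 1.5% potassium ferricyanide. Filtered 1% thiocarbohydrazide follows for 20 minutes, providing a bridge for a second, 30-minute dose of 2% osmium. The dishes then spend the night in 2% uranyl acetate at 4 °C and get 2 minutes of 0.4% lead citrate. I'll wash with water after each reagent and image under glucose.

I don't know how well this works in Caulobacter, so I'll include purified vesicles and a medium blank. I'll report rescue of locally retained vesicle numbers only if the deletion clearly differs from the parent and the complemented strain returns to the parental level.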